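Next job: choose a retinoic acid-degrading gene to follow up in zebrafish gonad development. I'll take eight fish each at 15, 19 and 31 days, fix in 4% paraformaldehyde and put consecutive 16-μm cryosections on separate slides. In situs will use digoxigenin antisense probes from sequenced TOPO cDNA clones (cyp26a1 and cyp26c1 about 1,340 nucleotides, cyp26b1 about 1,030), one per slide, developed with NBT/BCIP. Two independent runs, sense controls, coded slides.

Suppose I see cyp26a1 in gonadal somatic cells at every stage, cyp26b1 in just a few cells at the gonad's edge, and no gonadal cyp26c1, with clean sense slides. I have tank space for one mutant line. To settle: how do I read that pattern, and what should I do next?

My first question is whether the cyp26c1 blank could be a failed probe, since clean sense slides can't show sensitivity. But the clone is sequenced, the probe matches cyp26a1 in length, and neighbouring sections show that fixation, sectioning and detection preserve accessible RNA. Failure seems unlikely, and staining a few embryos for hindbrain expression would check it cheaply. It wouldn't erase the cyp26a1 result anyway.

Could processing create that positive? Endogenous phosphatase or trapped NBT/BCIP precipitate would also mark the sense slides, including at the gonad's edge. The paralogues are too divergent for much stringent cross-hybridisation, and their patterns differ.

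My remaining concern is the allele. Embryos need cyp26a1 for hindbrain and tail patterning, so ordinary nulls generally die before the gonads differentiate.

I'd read the pattern as it stands: cyp26a1 is the likeliest main retinoic acid-degrading gene in these gonads, cyp26b1 is local, and cyp26c1 is undetected. I'd give the tank to cyp26a1, using a conditional or gonadal soma-restricted knockout, then score meiotic entry, gonad histology and sex ratio.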